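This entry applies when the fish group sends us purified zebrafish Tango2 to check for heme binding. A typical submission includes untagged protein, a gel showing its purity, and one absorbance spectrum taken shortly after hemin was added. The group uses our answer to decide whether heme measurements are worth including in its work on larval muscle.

1. Combine protein and hemin at 10 µM each, with and without 5 mM fresh dithiothreitol. Reductant can hasten and enlarge the Soret signal.
2. Age protein-only and hemin-only controls under both conditions, since backgrounds drift.
3. Keep tubes dark and scan hourly for six hours. Ferric hemin may give no peak for over four hours.
4. Subtract both buffer-corrected controls and inspect 412 nm before titrating or reporting a negative. These timings rest mainly on a bacterial homolog, so let the fish protein's plateau set later incubations.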